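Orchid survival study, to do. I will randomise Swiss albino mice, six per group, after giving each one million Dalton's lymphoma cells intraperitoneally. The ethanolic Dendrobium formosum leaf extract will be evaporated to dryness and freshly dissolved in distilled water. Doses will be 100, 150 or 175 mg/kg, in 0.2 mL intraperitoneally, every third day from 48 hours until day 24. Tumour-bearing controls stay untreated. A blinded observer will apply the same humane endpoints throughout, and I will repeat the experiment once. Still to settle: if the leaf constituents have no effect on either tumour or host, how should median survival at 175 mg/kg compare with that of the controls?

Dalton's lymphoma grows as free cells in the peritoneal cavity, producing several millilitres of ascites and typically bringing mice to an endpoint in roughly three weeks. Survival depends on how quickly that burden builds, so extending it appreciably takes either a large kill or sustained slowing of growth. Drying removes the ethanol, which leaves water and the injections as the only other differences from the controls.

Water can burst cells, and it is going straight into the tumour's compartment, so could it act as a treatment? That would require the cells to stay in strongly hypotonic fluid for long enough to lyse. Deliberate hypotonic lavage does this by flooding the cavity. Here the volume is 0.2 mL, already carrying about 4 mg of extract for a 25 g mouse. It mixes with peritoneal fluid and equilibrates quickly across a large, well-perfused surface. Most cells that swell briefly will recover.

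The first dose or two have the best chance of doing damage, since little fluid is present then. Even a generous one-off kill of half the cells would buy only one doubling time, roughly a day or so, and the real loss should be smaller. Once there are 2 mL of ascites, an injection lowers osmolality by only about 10%, which cells tolerate easily. The survivors also have three days to grow between doses. Any delay should be lost in the ordinary variation among six mice.

With inactive constituents, median survival at 175 mg/kg should therefore be about the same as in the untreated controls, give or take a few days by chance, with no trend across doses. A substantial extension that appeared in both experiments could not reasonably be credited to the water.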